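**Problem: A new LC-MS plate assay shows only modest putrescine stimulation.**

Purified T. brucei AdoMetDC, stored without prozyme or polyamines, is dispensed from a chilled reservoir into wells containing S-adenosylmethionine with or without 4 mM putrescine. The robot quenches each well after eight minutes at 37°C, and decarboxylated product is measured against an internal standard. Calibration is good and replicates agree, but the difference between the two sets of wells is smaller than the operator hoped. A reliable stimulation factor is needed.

**Likely cause.** Dispensing enzyme last is standard on a liquid handler, but it assumes that the activator works on contact. Putrescine appears to activate this enzyme slowly even at millimolar concentrations, so an eight-minute reaction may end well before full activity develops. Mass spectrometry is as vulnerable as CO₂ trapping, because the delay occurs in the well. Using only the last few minutes of the reaction can still give a low rate.

**Remedy.** Reverse the dispensing order and add a warm hold.

1. Dilute enzyme to 20–40 µM in your validated assay buffer, leaving out substrate.
2. Give half the wells putrescine at 4 mM and the rest an equal volume of buffer. Include enzyme-free blanks for both conditions.
3. Seal the plate and keep all wells at 37°C for two hours. This is the essential step. It reportedly allows maximal stimulation while leaving the unstimulated rate as it was.
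4. Start the reactions with a small volume of prewarmed substrate. Include 4 mM putrescine in the substrate for the stimulated wells.
5. Quench with acid while product formation is linear, and quantify as before.
6. Subtract the blanks, calculate rates, and divide the rate with putrescine by the rate without it. If you titrate substrate, compare kcat/Km instead.

**Verification.** The two-hour hold is a working condition with limited evidence behind it, and the reason for the delay is unproven. Run both conditions with holds of 0, 30, 60, 120 and 180 minutes, and choose a time on the stimulated plateau. Check that the control stays flat. If it decays, the ratio will be inflated, and the hold should be shortened.

**What to expect.** For the enzyme alone, kcat/Km should rise roughly 20-fold. Do not validate the change with the wild-type prozyme heterodimer, which responds too little to putrescine to reveal the problem.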